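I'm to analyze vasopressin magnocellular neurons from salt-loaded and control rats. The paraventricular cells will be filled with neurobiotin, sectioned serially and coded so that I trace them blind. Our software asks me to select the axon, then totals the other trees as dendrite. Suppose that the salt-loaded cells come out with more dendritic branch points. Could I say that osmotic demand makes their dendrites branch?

I notice that nothing in that total has to qualify as a dendrite. It only has to escape being selected. A category built from leftovers collects whatever the scheme didn't anticipate, and a change in any of its contents gets credited to the name on the label.

These neurons can carry two to four axon-like processes, some of them heavily branched. If I select one, the others will raise my dendritic count. A group difference could then reflect dendritic growth, axonal growth, or simply better filling of thin axons in one group. I don't know whether salt loading affects those processes, and blinding won't separate the possibilities. I could claim only that there were more labeled branches outside the selected axon.

To say anything about dendrites, I need to classify every tree by its entire course. I'll inventory the origins on the soma and proximal dendrites at 100×, adjacent sections included, and carry on after finding a main axon. Independent processes with vGluT2, a long untapered run or extensive fine beaded branching will count as axon-like. If one fades at the fornix or stria medullaris, I'll look farther along the tract. Then I'll compare branch points separately for dendrites, main axons, collaterals and additional axon-like processes, both with and without the short beaded twigs that I can't assign.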